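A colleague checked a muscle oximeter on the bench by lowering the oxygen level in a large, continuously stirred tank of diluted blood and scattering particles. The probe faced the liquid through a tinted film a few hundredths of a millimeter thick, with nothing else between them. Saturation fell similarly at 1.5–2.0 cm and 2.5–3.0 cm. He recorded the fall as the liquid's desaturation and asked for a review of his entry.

His reading is sound. Matching falls can mislead when millimeters of fat, or another layer that changes little, occupy the volume sampled by both pairs and blunt them together. This tank is uniformly mixed and covered only by a thin film. Such an absorber shifts the intercept of log amplitude against distance while barely changing the slope used to calculate saturation, so no analysis of layer thickness is needed. He should report starting minus final saturation for each pair, as planned, and note that the choice of separation mattered little.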